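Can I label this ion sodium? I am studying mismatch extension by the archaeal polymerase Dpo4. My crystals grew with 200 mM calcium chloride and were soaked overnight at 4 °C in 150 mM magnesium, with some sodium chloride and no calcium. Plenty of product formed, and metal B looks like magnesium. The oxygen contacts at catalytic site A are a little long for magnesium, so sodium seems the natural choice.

A quick sodium label could hide a site that is still mostly calcium. Both give contacts around 2.3-2.5 Å. Site B exchanges separately, and accumulated product cannot identify the ion present at freezing.

First refine A as calcium/magnesium, starting at 0.7/0.3, with total occupancy at most one and B-factors matching the ligands. Cross-check by refining calcium alone: for a full site, occupancy p implies a calcium fraction near (18p − 10)/8. Retention is not established for every polymerase, so accept sodium if p is around 0.56 and no excess scattering appears.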